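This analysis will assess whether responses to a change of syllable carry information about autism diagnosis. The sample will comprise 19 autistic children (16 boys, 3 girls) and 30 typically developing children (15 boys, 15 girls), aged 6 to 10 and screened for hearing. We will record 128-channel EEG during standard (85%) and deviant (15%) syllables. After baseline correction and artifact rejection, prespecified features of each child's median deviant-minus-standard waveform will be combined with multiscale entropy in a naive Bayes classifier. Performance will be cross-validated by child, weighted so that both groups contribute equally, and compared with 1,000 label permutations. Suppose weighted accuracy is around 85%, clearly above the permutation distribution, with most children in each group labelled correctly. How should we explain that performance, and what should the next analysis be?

We will read this result first as evidence that the EEG during syllable changes carries information about diagnosis. Validation by child shows that the pattern extends to children outside the training set, equal weighting removes any benefit from favouring the larger group, and the permutations make chance an unlikely explanation.

The competing explanation is sex, since 84% of the autistic children are boys, compared with 50% of the typically developing children. Shuffling labels freely does not protect against that imbalance, but we can calculate how much it could deliver. A classifier that identified sex perfectly, and called every boy autistic and every girl typically developing, would be right for 16 of 19 autistic children and 15 of 30 controls. Its weighted accuracy would be about 67%. That is a generous ceiling, because these EEG features are unlikely to reveal sex perfectly at ages 6 to 10.

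An accuracy of 85% is well beyond that ceiling. If the groups are classified about equally well, roughly 25 or 26 controls will be correct, including at least 10 of the 15 boys, while most autistic boys are also correctly labelled. The classifier must then be separating children of the same sex. Sex could contribute a little to the score, but it cannot account for it.

The next analysis will ask which features carry the information. We will compare the waveform features alone, entropy alone and their combination in the same folds, and examine the contributing latencies and scalp regions. We will also tabulate the existing predictions by sex, recognizing that three autistic girls are too few for a separate estimate. The fixed model can then be tested in a new sample, since the present accuracy is uncertain by roughly ten percentage points. Our interpretation will be that these responses carry information associated with autism beyond the difference in sex ratio.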